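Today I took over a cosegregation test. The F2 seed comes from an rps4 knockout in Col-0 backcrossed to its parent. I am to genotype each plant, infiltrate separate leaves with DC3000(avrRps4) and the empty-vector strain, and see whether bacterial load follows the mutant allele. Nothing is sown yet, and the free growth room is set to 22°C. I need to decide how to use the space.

Most people would start by sowing as many F2 plants as the room holds, to gain statistical power. But numbers won't help me if the homozygous mutants are resistant. At 22°C they may well be, partly because Columbia carries SNC1, which compensates in the cool. Both parents are Columbia, so every plant will have it. At 24°C, I can expect the mutants to be fully susceptible while wild type still resists.

That pattern hasn't held in every lab, so I'll first check the two parents at both temperatures, with a probe among the leaves and matching light and humidity. I won't go toward 28°C, where wild type fails as well.

If the parents separate at 24°C, I'll raise and infect the F2 there. For each genotype class, protection will be mean log10 empty-vector count minus mean log10 effector count. The gap between the two homozygous classes estimates what RPS4 contributes.

If both parents stay protected, I'll try slightly warmer before writing "redundant" anywhere. The temperature and accession go beside every result.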